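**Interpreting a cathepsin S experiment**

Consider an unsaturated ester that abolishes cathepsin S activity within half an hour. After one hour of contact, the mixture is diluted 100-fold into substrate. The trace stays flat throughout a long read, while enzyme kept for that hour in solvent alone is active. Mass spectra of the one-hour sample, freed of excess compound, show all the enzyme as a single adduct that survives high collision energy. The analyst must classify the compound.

Report irreversible inhibition on the timescale measured, and state the one-hour preincubation. An overnight comparison becomes necessary when activity returns after brief exposure to a mild electrophile, because the permanent bond may simply not have had time to form. Here nothing returns, and the enzyme is already fully converted to a robust adduct. The active control rules out ordinary decay, while the flat trace and the spectra argue against slow release. Waiting 12 hours would not change the classification, so the usual reading stands for this enzyme.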